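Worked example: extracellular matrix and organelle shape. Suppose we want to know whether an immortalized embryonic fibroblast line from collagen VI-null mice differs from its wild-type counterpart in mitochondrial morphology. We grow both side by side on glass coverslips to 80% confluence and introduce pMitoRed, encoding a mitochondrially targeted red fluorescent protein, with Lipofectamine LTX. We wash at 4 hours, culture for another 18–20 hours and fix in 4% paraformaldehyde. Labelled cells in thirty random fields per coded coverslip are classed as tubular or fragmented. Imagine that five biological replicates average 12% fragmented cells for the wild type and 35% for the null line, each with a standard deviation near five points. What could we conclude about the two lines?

Scoring mitochondria with a transfected reporter was worked out on flat, adherent cells that tolerate lipofection. It relies on cytoplasm thin enough to resolve tubules, mitochondria that import the protein, and labelling that leaves the network largely undisturbed. Immortalized embryonic fibroblasts generally meet those requirements, so the question is whether losing collagen VI removes any of them.

The null cells could be more sensitive to lipofection, since collagen VI deficiency can make mitochondria vulnerable to stress. To explain the whole gap, though, transfection would have to fragment the network in roughly an extra quarter of labelled null cells and keep it fragmented 18–20 hours after washing, while leaving 88% of wild-type cells tubular. Some contribution is possible, but that much is unlikely in well-spread cells with normal nuclei. TOM20 staining of untransfected coverslips would check this, and would include any cells missed through poor reporter uptake or import.

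Poor spreading on glass could also make the null networks harder to read. However, fibroblasts attach mainly through serum vitronectin and fibronectin, including their own, so they do not need collagen VI to flatten. Rounding sufficient to produce a 23-point difference would be obvious in your images.

The more substantial limit is that separately immortalized lines can differ for reasons unrelated to the targeted gene. Such differences could be as large as this one, and repeated cultures of the same pair cannot separate them from genotype. That restricts the explanation without undermining the comparison.

You could conclude that, under these conditions, the null line has about three times the proportion of cells with fragmented mitochondria, a gap well beyond the replicate scatter, although most cells in both lines remain tubular. This is consistent with a role for collagen VI. Attributing it to that protein would take a rescue, such as growing the null line on purified collagen VI.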